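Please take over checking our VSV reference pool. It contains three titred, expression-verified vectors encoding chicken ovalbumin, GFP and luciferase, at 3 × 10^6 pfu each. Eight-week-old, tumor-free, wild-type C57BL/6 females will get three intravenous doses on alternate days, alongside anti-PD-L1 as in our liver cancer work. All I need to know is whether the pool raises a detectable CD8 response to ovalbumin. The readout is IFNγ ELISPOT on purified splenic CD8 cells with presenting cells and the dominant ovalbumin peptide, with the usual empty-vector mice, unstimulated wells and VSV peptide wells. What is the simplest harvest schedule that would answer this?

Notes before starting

This only needs a yes or no for ovalbumin, so one terminal harvest will do unless something makes the response unusually late, brief or hard to attribute. Calling the first injection day 0 puts the others on days 2 and 4. CD8 responses to intravenous VSV generally peak around a week after priming, and doses this close together should behave much like one extended prime.

Neutralising antibody will be appearing by the third injection and may blunt it. By then, though, the first dose will already have delivered antigen to the spleen, so I see no reason to count a full week from the last. Anti-PD-L1 may alter the size of the response, but it should not move the peak outside a window in which effectors remain detectable for days. These mice also have no tumour to draw cells away or suppress them.

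Only a third of the pool encodes ovalbumin, so competition deserves a thought. The VSV nucleoprotein epitope comes from all three vectors and shares H-2Kb with SIINFEKL. Still, SIINFEKL binds strongly, is foreign to these mice, and arrives in three million pfu of an expression-verified vector per dose. GFP and luciferase are unlikely to displace it in C57BL/6, and ELISPOT can detect a response well below the antiviral one.

Could pool recipients give spots for some other reason? Recently activated CD8 cells may release interferon without added peptide, and empty virus may replicate somewhat better than vectors carrying inserts, making background unequal between groups. Each animal's unstimulated wells reveal that directly. Purification removes most NK cells, the defined peptide excludes reporter responses, and the VSV wells show whether a negative mouse was primed at all.

I'll take every spleen, including the empty-vector group, on day 8, four days after the final dose, and plate the cells fresh that day. I am fairly sure any useful ovalbumin response will be visible then, and the existing controls are enough to interpret it.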